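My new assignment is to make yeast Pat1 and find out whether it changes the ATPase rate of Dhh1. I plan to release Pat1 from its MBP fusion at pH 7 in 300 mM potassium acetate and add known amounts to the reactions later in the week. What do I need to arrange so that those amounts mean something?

Pat1 condenses in this buffer even below one micromolar. Salt and glycerol clear Dhh1 condensates, but Pat1 resists them as far as screening shows. I need arginine ready at cleavage, because it dissolves hour-old condensates more readily than day-old ones.

I will titrate it on fresh aliquots beside NaCl, glycerol and buffer at matched pH, spin, and check the supernatants by gel and Dhh1 binding. Never-condensed Pat1 and Dhh1 alone will get matching additives, so I can spot assay interference. I will use the lowest dose that recovers functional Pat1, aiming to treat within an hour.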